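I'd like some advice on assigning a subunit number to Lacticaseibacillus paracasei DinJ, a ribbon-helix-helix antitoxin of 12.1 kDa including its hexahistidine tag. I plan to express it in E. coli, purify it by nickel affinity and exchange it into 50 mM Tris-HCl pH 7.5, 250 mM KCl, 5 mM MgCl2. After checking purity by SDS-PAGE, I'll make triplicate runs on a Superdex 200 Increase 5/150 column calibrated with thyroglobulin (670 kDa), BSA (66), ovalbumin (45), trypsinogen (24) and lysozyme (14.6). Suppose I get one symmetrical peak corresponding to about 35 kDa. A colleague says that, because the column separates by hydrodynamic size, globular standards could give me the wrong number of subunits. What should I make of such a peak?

Dividing 35 by 12.1 gives 2.9, which suggests a trimer. However, elution responds to Stokes radius, and converting that to mass assumes that DinJ is as compact as the standards.

The fold argues against both that assumption and the trimer. A ribbon-helix-helix domain forms from two intertwined chains, each supplying one strand of the DNA-binding sheet, so dimers or multiples of dimers are expected. Antitoxins of this kind also typically have a C-terminal region that is extended or disordered without the toxin, and the tag adds another flexible segment.

If no trimer existed, what would a 24.2 kDa dimer look like? Radius scales roughly with the cube root of mass, so it would need to be only about 13% larger in radius than a compact protein of that mass to read as 35 kDa. Flexible tails can easily supply that. A 48.4 kDa tetramer would instead have to elute unusually late, which is less likely with flexible tails and with 250 mM KCl suppressing ionic adsorption. Rapid dimer-tetramer exchange could also give one intermediate peak, but its position should move with loading concentration. Neither symmetry nor reproducibility distinguishes these cases.

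The colleague is right, and the peak most likely represents an elongated or partly disordered dimer. It should be reported as an apparent mass of 35 kDa, consistent with a dimer, and should not be assigned as a trimer. Multi-angle light scattering or sedimentation equilibrium would settle the number, with about 24 kDa expected.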